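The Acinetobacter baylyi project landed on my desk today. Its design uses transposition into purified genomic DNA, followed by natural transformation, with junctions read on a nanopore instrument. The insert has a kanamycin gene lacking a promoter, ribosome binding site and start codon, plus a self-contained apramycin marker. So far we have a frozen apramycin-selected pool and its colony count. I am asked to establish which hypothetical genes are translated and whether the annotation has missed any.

Changing the delivery and the sequencer leaves the selection unchanged: a cell still needs a working fusion protein. Being in frame does not guarantee that. Survivors can pile up at the two extremes of even non-essential genes at the minimum inhibitory concentration, and losing roughly three quarters of in-frame sites is possible. Other labs get coverage resembling ordinary transposon data. The reason for the difference is untested, so I must measure our pattern.

First I will run a pilot, sequencing the apramycin pool before it meets kanamycin. That is my denominator. I need junctions accurate to the base, since a one-base error changes the frame.

Next I will select two aliquots independently and keep sites appearing in both. I prefer this to a read threshold, because scarce sites can be real and counts need not reflect protein abundance.

I will assign each site its strand, frame and distance from the start codon as a fraction of gene length. The large majority of survivors should be in frame within known genes.

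The decisive calculation is recovery per positional bin: selected in-frame sites divided by input in-frame sites. I want narrow bins at the ends, where peaks could be averaged away, and separate plots for essential and non-essential genes. If dispensable interiors are populated before selection and sparse afterwards, similar gaps cannot count against my hypothetical genes. I will size the full library from these curves, accept reproducible terminal hits, and never infer essentiality from a gap alone.

For unexplained sites, I will search the enclosing stop-to-stop interval for upstream starts, including non-canonical ones, although a fusion cannot tell me which is used. Same-strand hits nested in highly expressed genes need caution, as they might reflect frameshifting.

Finally, I will tag candidates on the chromosome. Perhaps half may confirm, and a blank blot will not rule out translation.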